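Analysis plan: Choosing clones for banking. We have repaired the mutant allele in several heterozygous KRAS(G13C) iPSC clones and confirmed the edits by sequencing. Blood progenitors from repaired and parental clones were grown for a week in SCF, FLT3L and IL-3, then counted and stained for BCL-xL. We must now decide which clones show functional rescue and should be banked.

Equating rescue with slower growth could discard correctly repaired clones. With IL-3, mutants yield fewer cells than wild type, although they cycle and survive better in SCF plus FLT3L alone.

We will therefore plate equal progenitor numbers in SCF plus FLT3L, with and without IL-3, and calculate parental-to-repaired viable count ratios. Rescue predicts ratios below one with IL-3, and greater parental EdU incorporation and viability without it. BCL-xL will not count as survival evidence, because it describes survivors. Findings differ between laboratories, so we will first verify this pattern against isogenic wild type.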